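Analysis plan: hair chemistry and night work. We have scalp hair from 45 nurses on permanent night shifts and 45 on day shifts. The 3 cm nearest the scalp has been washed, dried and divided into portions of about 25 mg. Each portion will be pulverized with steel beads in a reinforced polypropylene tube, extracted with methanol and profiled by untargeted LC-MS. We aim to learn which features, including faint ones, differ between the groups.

Profiles of milled hair can include chemicals from the tube, because steel beads scratch even reinforced plastic and methanol extracts contaminants from the damaged wall. These can suppress hair signals, which blank filtering cannot restore.

We will therefore move each powder, dry and without beads, into a clean, tared tube and weigh it before adding methanol. Milling tubes will be neither scraped nor rinsed. Dividing every intensity by the transferred mass will correct for powder left behind. Since the size of the benefit is not established, we will compare blanks extracted in milled tubes with mock-transfer blanks.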